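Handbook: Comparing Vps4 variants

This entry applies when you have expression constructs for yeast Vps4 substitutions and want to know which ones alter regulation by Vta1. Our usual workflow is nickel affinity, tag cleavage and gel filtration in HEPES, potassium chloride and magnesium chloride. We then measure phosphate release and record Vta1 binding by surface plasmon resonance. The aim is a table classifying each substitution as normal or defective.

These buffers lack nucleotide, which can change an AAA-ATPase variant's apparent phenotype in ways that a short exposure to ATP does not undo. Support comes from a single enzyme, so pilot this procedure on Vps4.

1. Halve every cell pellet, including wild type. Keep 1 mM ADP in all buffers for one half, from lysis through gel filtration, and omit it for the other. Keep everything else identical. This step matters most, because either condition alone can suggest a false defect or conceal a real one.
2. Determine both yields with Bradford reagent, because ADP distorts ultraviolet readings.
3. Equalise ADP across assays to separate inhibition from purification history. Carryover equals buffer concentration divided by dilution factor, so a twentyfold dilution leaves 50 µM.
4. Report specific activity without Vta1, with saturating Vta1, and as a ratio, because high basal activity alone lowers fold stimulation.
5. Match ATP in sample and running buffer, and inspect dissociation, because an unstimulated variant may bind without releasing.
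6. Tabulate both conditions against their own wild-type controls, using independent preparations, because neither is known to represent the cell better.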